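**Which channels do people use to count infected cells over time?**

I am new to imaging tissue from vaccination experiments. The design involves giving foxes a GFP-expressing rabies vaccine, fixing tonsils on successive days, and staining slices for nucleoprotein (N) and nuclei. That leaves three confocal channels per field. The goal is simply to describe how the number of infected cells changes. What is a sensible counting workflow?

**Best answer:** What stands out is that you are comparing days, which requires a marker that stays detectable throughout. In fox tonsils, GFP matches N on the first day. From the second, N builds up and some intensely stained cells have no visible GFP. Counting green or double-positive cells thus makes late infection look smaller than it is.

1. Search tiled overviews by N, because choosing green fields already biases the sample.
2. Set an N threshold using unvaccinated tissue and secondary-only controls.
3. Call a nucleated cell infected if its cytoplasm passes that threshold, and only then measure GFP.
4. For each animal, divide all N-positive cells by the volume examined, including areas without foci.
5. Calculate f = N-only cells / all N-positive cells. Demanding both markers would recover just 1 − f of the total.

The supporting observations are few and f has no established value, so determine it for each day. Check that N-only cells contain cytoplasmic inclusions, and flag debris or purely phagosomal signal. Because N can persist, staining alone does not prove productive infection.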